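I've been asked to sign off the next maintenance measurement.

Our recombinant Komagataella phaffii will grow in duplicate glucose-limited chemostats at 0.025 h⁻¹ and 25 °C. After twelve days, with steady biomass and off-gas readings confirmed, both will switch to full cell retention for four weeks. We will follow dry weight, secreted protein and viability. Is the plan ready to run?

These cells spend a long time on short rations before the test begins, and living material can be lastingly changed by such a wait. The trouble here would come from an extended or uneven stay: around eighteen days can nearly double this yeast's subsequent maintenance and reduce its viability.

My dilution rate multiplied by 288 hours gives 7.2 volume changes, for both vessels. That is just where the switch is recommended under these conditions, so there is no extension to worry about.

It's ready. I'll switch on day 12 as planned, then fit each run's maintenance from biomass accumulation, allowing for product and dead cells.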